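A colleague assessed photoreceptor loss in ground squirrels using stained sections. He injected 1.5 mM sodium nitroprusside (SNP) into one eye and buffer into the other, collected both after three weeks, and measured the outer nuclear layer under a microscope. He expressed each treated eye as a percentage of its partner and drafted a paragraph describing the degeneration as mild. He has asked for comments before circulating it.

The buffer eyes came from animals given a damaging SNP dose, so they may have degenerated too, making severe loss look mild. Evidence for this is limited and comes from imaging, so inspect those sections directly.

Compare each side separately with identically processed eyes from matched buffer-only squirrels, using 1 − mean thickness/control mean thickness. Next time, also scan before injection so that every eye has its own baseline. Without either reference, replace "mild" with the measured difference between sides and state that it may understate the damage.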